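**Worked problem: Interpreting a weak signal**

In molar ascorbate, a positively charged dye intended for light-driven hydrogen production barely glows and makes no detectable hydrogen. The ascorbate is there to donate electrons, but it also dissolves the dye's active aggregates, probably by replacing the ions that hold them together. Added iodide restores assembly.

The general point is that a helper, supplied in overwhelming amounts, can pull apart the partners that generate a signal.

**Exercise**

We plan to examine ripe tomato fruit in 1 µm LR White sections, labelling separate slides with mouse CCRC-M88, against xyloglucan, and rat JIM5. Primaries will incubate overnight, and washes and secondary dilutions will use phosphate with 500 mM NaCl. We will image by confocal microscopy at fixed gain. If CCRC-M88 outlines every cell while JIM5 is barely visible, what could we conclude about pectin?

**Solution**

Very little could be concluded yet. Sodium chloride is the abundant helper, and antibody and glycan are the partners. Limited observations in Arabidopsis indicate that this CCRC buffer can make LM and JIM labelling unreliable, probably by weakening binding. If tomato sections behave likewise, we might credit ripening with a pectin loss caused by our washes. Bright CCRC-M88 says nothing about JIM5's tolerance.

Unlike the dye, these slides call for no additive. Use 100 mM NaCl in 10 mM potassium phosphate, pH 7.2, for JIM5's washes and secondary dilution, leaving CCRC-M88 unchanged. Compare adjacent sections at 100 and 500 mM, with known positive tissue and no-primary controls in each. Recovery of specific signal would point to salt. Faint positive tissue in both would point to the antibodies. Only a bright positive control beside faint fruit at 100 mM would support a shortage of accessible JIM5 epitopes.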